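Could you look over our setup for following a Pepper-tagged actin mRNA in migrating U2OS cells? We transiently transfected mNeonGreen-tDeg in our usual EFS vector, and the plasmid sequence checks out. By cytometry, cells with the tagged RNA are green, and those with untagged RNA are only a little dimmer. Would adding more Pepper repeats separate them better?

Lower reporter expression first. Even EFS can apparently make tDeg protein faster than cells destroy it, and extra repeats will not remove that background. Reclone under UbC and the weaker miniCMV. Test each with tagged and untagged RNA at your imaging time, keeping RNA expression comparable. Divide mean fluorescence with Pepper by the mean without it, and choose the highest ratio with a nearly dark control and usable signal. Too little expression costs signal. UbC is favored on limited HEK293T evidence, so let your U2OS comparison decide.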